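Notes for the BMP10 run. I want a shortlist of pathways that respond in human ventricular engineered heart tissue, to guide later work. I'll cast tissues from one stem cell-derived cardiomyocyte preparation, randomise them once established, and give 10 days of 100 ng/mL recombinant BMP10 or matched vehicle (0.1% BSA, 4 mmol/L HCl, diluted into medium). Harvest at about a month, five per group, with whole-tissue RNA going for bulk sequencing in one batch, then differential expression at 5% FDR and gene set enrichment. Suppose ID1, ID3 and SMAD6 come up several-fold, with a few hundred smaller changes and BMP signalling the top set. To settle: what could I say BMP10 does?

The sequencer reports each transcript's share of the RNA from the whole tissue. That share can rise because cells make more of it or because the cells that make it become more numerous, and I have to consider both after ten days of a growth factor.

Could a change in cell proportions give my main result? The tissues come from one preparation and are randomised once established, so they should start alike. To raise ID1, ID3 and SMAD6 several-fold, a minor population rich in them would have to expand several-fold at least, bringing its identity markers up too. I can look for coordinated fibroblast, endothelial and cardiomyocyte marker shifts in the same data. But these three genes are direct targets of BMP-activated SMADs, so induction is much the simpler explanation. A modest composition shift could still account for some of the smaller changes.

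What else could give or hide that signal? The acid and BSA are matched, and the sequencing is in one batch. Any BMP activity from the medium or the cells is present at baseline in both groups and would tend to shrink the contrast. If added BMP10 did nothing, I'd expect similar ID and SMAD6 levels and few or no discoveries, with no reason for the ligand's own pathway to come top.

So I could say that ten days of 100 ng/mL BMP10 activates the canonical BMP transcriptional response in these ventricular tissues, consistent with SMAD1/5/8 signalling and including negative feedback through SMAD6. The other enriched pathways make a reasonable shortlist, once I check that they aren't driven by the same few BMP targets. I'd describe those as tissue-level responses, direct or indirect, in this preparation at this dose, leaving the responding cell types and any effect on contraction for the later work.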